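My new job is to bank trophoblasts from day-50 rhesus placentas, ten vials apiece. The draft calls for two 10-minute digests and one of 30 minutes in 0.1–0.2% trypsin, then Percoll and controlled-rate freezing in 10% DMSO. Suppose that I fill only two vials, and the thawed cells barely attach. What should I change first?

The draft ends extraction by the clock, with material still in the flask. Any such cutoff favours what passes easily, and the things that pass with difficulty may be the very ones sought. In genome comparisons, keeping only positions read in every sample looks like quality control, yet preferentially deletes the variable positions that one set out to count.

My cutoff is the third digest. I could spend weeks adjusting cooling rates while putting the best cells in the waste.

For rhesus villi of this age, that is what stopping early does. Rounds 1–3 give debris and a few cells that freeze badly, whereas rounds 4–8 give many more that freeze and attach well. The reason is untested. I will exclude the first three and add five agitated half-hour rounds in 0.2% trypsin at 37 °C, stopping each with 10% serum. That pool gets filtered, separated on 30%/65% Percoll and frozen. I will also plate a sample for 24 hours, aiming for 90% or more cytokeratin 7-positive, vimentin-negative cells.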